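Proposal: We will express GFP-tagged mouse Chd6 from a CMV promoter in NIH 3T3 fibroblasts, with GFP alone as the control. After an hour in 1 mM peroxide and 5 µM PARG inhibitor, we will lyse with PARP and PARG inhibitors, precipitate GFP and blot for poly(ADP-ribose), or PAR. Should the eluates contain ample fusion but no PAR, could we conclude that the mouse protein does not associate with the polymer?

Review: Most readers will fear that the polymer decays during handling, but its degrading enzyme is inhibited in both dish and lysate. My concern is that the cells must manufacture the ligand while carrying an excess of a protein involved in the very stress that induces it. A bait in that position can shut down the supply, and the beads then come up empty however well it binds.

Here the supply depends on peroxide damage, and the bait is the counterpart of a human protein that blunts the PAR response, probably through antioxidant defenses. Whether mouse Chd6 does so needs measuring. If it does, you could report a species difference in binding that does not exist, so the blank alone supports no conclusion.

In human cells, excess CHD6 strongly reduces peroxide-induced PAR even with PARG inhibited. Please begin by blotting total PAR from fusion and GFP-only fibroblasts, with and without peroxide, keeping the inhibitor throughout. If induction holds, retain your design. If it collapses, load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench with free biotin and wash. Rotate 5 µL of beads with 2 mg of extract from unstressed cells for two hours at 4°C, wash, and blot for GFP. Include biotin-only beads and GFP alone, and accept a negative only if a known binder such as GFP-CHD4 is captured.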